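Rapid removal of a tagged scaffold can override an untagged copy and affect neighboring cells

In Drosophila pupal wings, sequestering GFP-tagged Dishevelled with a mitochondria-targeted nanobody releases its partner Prickle from junctions into the cytoplasm, even with untagged Dishevelled present at unchanged total levels. The release extends into cells with no tagged protein, on the distal side of a clone but not the proximal side. Null clones show no such release, and after Dishevelled is cut by a protease, Prickle is back at membranes within an hour, though spotty and unpolarized.

Take care whenever you rapidly remove a scaffold and count on an untagged copy as a rescue, neighbors as controls, or a null as a preview. Your controls can be affected too, and one late sample can miss the release entirely.

Dishevelled in one cell stabilizes Prickle across the junction in the next. Freed Prickle probably carries the effect further by destabilizing Dishevelled in its own cell. Why the untagged copy fails to protect is unknown. Sudden removal possibly loosens complexes held by many contacts, with Prickle later rebinding membranes through its lipid anchor. Alternatively, release might require the heat used for induction as well as Dishevelled loss.

Remove the protein quickly and sample early. In pupae, express the nanobody or protease directly from a heat-shock promoter for two hours at 38°C, as longer shocks are lethal. This clears junctional Dishevelled, whereas RNAi or GAL4-driven protease leaves some there after several hours. Fix samples immediately and an hour later, since some partners, such as Flamingo, lose polarity only by then.

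In mosaics, a workable way to detect spread is to measure cytoplasmic signal in a fixed-size circle that avoids membranes. Go cell by cell outward on each side of the clone, and average each position per wing.

Prickle release occurs with protease cleavage, mitochondrial sequestration and proteasome targeting, while the one-hour return is established for cleavage. Other partners, such as Diego, stay at membranes. The failed rescue and the spread are established only for mitochondrial sequestration of this scaffold in this tissue.

With another scaffold, tissue, tool or gene dose, check before trusting your controls. Induce removal in clones carrying both tagged and untagged protein, and stain several partners at both times, alongside uninduced, induction-only and effector-without-target samples. If you need the untagged copy to protect and it does not, first try raising its dose, though extra copies are not known to help.

If a partner moves despite the untagged copy, stop treating that copy as a rescue. If the effect extends beyond the clone, take your controls from cells past the spread or from separate animals.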